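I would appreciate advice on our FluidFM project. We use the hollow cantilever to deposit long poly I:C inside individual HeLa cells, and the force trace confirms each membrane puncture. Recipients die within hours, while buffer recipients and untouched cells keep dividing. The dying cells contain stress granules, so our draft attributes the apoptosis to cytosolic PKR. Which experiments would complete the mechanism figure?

Your force trace locates the tip, but it cannot locate the receptors that eventually respond. In HeLa, rapid and complete killing by injected long dsRNA involves endosomal signalling too. PKR shuts down synthesis of short-lived cFLIP, freeing caspase 8 to respond to an otherwise tolerated TRIF signal.

Put most of your effort into four lines: parental, PKR-null, TRIF-null and doubly null. Film each recipient between hours 3 and 24. Slower or reduced death without TRIF would rule out a PKR-only explanation, however healthy the untouched cells look.

Next, pretreat separate dishes for six hours with 20 µM chloroquine or 20 mM ammonium chloride. Protection with G3BP1/TIAR granules intact implicates acidification while showing that PKR still works.

Finally, put gyrase B–PKR into the PKR-null line. Give 10 nM coumermycin to activate it, 5 µg/ml external poly I:C, or both. Joint survival below the product of the individual surviving fractions suggests synergy.

Delete TLR3 before naming it as the receptor, and leave the RNA's route into endosomes open, since it is unknown.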